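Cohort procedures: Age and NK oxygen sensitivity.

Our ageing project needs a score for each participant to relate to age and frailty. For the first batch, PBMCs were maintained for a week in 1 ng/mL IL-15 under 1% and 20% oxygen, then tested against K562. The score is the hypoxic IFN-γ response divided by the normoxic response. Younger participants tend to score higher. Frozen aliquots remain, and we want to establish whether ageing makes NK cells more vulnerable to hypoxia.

1. Rebuild the score from day 3 cultures of whole PBMCs. Over a week, normoxic NK cells divide and lose cytokine output, while hypoxic cells barely divide. Participants whose controls proliferate most can therefore appear most resistant to hypoxia.
2. Begin with a few people from each age group, harvesting on days 3 and 7. Support for this schedule is limited, and day 3 is not a proven optimum.
3. Apply a division-tracking dye before seeding so that you can compare IFN-γ within the same generation. If the age gap narrows, proliferation probably contributed to it.
4. Challenge for five hours at the culture's oxygen level to avoid reoxygenation. Using percentages of positive NK cells, calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).
5. Relate age and frailty to each arm as well as to the score. An association confined to the control would undermine the claim of hypoxic vulnerability.
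6. Assay target death before drawing conclusions about cytotoxicity. CD107a tends to equalize by day 7 even though killing is still reduced.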